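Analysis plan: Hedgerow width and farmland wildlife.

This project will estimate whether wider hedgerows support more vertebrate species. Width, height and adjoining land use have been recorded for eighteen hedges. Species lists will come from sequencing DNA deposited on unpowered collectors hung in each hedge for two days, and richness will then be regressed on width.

Because recovery determines the response variable, every hedge will receive dry sterile cotton gauze, extracted whole using DNeasy Blood & Tissue without bead beating. Kit substitutions are prohibited, as they can halve detected richness. Stickier surfaces offer no remedy: paraffin gauze is expected to lose a similar share, and adhesive seals generate persistent non-specific products. Since these expectations have limited field support, we will first verify band sizes and wildlife recovery locally. The regression will use wild taxa at equal collector numbers, exceeding twelve per hedge, with domestic animals reported separately.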